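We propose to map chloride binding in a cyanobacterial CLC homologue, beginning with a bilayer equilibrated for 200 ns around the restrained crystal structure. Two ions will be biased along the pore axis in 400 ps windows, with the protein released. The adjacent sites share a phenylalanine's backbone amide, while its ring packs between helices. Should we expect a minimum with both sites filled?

Comments: Most readers would first ask about unrelaxed lipids, but 200 ns of preparation makes them an unlikely problem. Less obvious is that a binding group is tied to a bulky, tightly packed rotor. Rotors like this may cross their barriers too seldom for a short simulation to weight their states properly. If those states bind differently, the calculated landscape depends on which one each window happened to visit.

The candidate here is the phenylalanine. In simulations of CLC-ec1, the corresponding F357 side chain governs binding through its amide without contacting the ions. One rotamer supports double occupancy, another does not, and an unequilibrated blend can remove the minimum. Your map might likewise show a slope where a well belongs, which could be mistaken for a difference between species. Whether your homologue behaves this way has to come from its own trajectories.

Be prepared for an answer that depends on the rotamer, and add these steps.

1. Follow the side-chain torsions of all lining residues through pilot windows. Those that flip many times per window can stay free.
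2. For any that flips rarely or lags behind occupancy, build a separate ion map in each rotamer, keeping its restraint identical across windows.
3. Obtain that torsion's free-energy profile with zero, one and two ions held in place, at 10° intervals, starting from each rotamer.
4. Report which rotamers give a two-ion minimum, and whether double occupancy favours them.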